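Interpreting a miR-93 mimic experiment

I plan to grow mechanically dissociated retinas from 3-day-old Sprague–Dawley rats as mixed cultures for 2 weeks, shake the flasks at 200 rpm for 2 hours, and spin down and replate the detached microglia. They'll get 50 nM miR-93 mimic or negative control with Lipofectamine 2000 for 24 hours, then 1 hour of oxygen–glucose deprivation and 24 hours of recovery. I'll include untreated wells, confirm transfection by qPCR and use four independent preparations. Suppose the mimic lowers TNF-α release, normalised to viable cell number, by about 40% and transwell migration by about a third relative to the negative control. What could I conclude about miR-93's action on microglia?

Shake-off enriches microglia without making them perfectly pure, so a few Müller cells or astrocytes could come along. To explain your result, however, they would have to supply a large share of the TNF-α and migrating cells. That is unlikely here. After two weeks, those glia form a firmly attached layer, few neurons survive, and two hours of shaking mainly releases the loosely attached microglia, typically at roughly 90% purity or better. Microglia are also much the stronger TNF-α producers, and both transfection groups come from the same harvest. A small contaminating population would not plausibly account for reductions of 40% and a third.

Provided the effects are consistent across your four preparations, you could conclude that raising miR-93 dampens TNF-α release and migration in cultured neonatal rat retinal microglia after oxygen–glucose deprivation and recovery. The negative control accounts for Lipofectamine and the introduction of a small RNA, while the untreated wells show the baseline. Normalising to viable cells means that the lower TNF-α reflects less release per cell, so cell loss does not explain it.

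Report each effect relative to the negative control with a confidence interval, treating the preparation as the replicate (n = 4). The result supports an anti-inflammatory action of increased miR-93 in these cells. Identifying its target, or asking whether endogenous miR-93 normally does the same job, would be the next study.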